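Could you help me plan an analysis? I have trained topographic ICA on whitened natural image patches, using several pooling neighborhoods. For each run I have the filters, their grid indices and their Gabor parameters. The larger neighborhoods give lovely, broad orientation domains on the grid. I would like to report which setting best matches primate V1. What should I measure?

First establish whether any run has domains in visual space. Your grid lacks the global retinotopy of cortex, so its separate domains can overlap in the image and mix completely. Wider pooling is unlikely to cure that, though the evidence is narrow enough that you should check each run.

1. Discard fits whose mean absolute error exceeds 12.5% of the filter's range.
2. Make your main map by positioning units at their receptive-field centers, colored cyclically by orientation and left unsmoothed.
3. Divide orientation into 4, 5 and 6 equal ranges in turn. For a range holding M units, count centers in B ≈ M equal spatial bins.
4. From the nonzero bin fractions p, obtain D = Σ p log(pB), and find its percentile among 10,000 uniformly random M-point layouts.
5. Run two controls, shuffling orientations over fixed centers and planting realistic synthetic domains.

A middling percentile shows no detectable domains, and the bottom 5% indicates unusually even spreading. Compare spacing with V1 only for runs whose high D also stands out from the shuffles.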